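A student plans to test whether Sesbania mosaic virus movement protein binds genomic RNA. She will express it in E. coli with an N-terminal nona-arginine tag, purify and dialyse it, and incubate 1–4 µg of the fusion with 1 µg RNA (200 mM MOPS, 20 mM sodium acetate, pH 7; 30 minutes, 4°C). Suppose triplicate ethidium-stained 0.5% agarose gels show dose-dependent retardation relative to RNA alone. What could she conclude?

I first ask what in this tube could bind RNA, and there are two candidates: the movement protein and its tag. A tag is often an innocent bystander, but nine consecutive arginines make a strong nucleic-acid-binding peptide, much like the arginine-rich motifs that many viral proteins use to grip RNA. Dialysis won't remove it, because it is part of the chain.

Is there enough to matter? Taking the fusion as roughly 37 kDa, 1–4 µg is about 25–110 pmol. One microgram of a roughly 4 kb genome is about 0.75 pmol, so I get around 35–140 tags per RNA. Their charge amounts to roughly a tenth to a third of the RNA's phosphate charge, and each bound tag would drag a whole protein along. That is ample for a visible shift that grows with dose.

Could the buffer suppress this? MOPS at pH 7 plus 20 mM acetate gives an ionic strength of only around 0.1 M, at which oligoarginine binds RNA well. I would therefore expect retardation even if the movement protein had no affinity of its own, and the RNA-only lane can't distinguish those cases.

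She could conclude only that the tagged preparation binds RNA. The movement protein may well do so itself, but these gels would not show it. I would have her repeat the assay with the tag cleaved off and separated, or with an untagged preparation, alongside equimolar amounts of a non-binding protein carrying the same nona-arginine tag. A shift that persists without the tag would support intrinsic binding, and claiming specificity for genomic RNA would also require competition with unrelated RNA.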